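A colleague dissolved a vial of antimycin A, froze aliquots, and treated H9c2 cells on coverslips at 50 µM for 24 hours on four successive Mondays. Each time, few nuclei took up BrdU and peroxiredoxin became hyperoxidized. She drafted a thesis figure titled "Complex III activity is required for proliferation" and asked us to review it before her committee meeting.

Repeating a saturating treatment and confirming oxidative stress is customary, but all four Mondays tested the same vial. Other antimycin lots can produce that same blot while leaving H9c2 proliferation largely intact.

She should buy two more lots, including one from another supplier, and run all three against vehicle together in each repeat. For each lot, she should report BrdU labeling, nuclear counts and oxygen consumption. Her title is supported only if the lots agree. If cells keep multiplying under even one while respiration stays blocked, she should withdraw it.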